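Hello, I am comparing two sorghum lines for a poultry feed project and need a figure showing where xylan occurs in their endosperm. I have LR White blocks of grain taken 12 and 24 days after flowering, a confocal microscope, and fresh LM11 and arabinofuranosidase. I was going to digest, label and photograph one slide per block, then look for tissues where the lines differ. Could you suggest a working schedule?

Add a urea and NaOH pretreatment, and build your figure on those slides. With enzyme alone, your lines could look different simply because their xylan differs in accessibility. In oat, a band several cells deep below the aleurone resists arabinofuranosidase but lights up after alkali, probably as acetyl groups come off. This is qualitative evidence, and sorghum may differ.

First, run a pilot. After half an hour in 2 M urea and a good PBS wash, try 0.1 M NaOH for 30, 45 and 60 minutes on the bench, plus weaker and stronger solutions. Keep the lightest treatment that achieves full signal without lifting or damaging tissue.

Next, take three consecutive urea-swollen sections per block for NaOH, enzyme and buffer. Wash them until neutral, block for 30 minutes with 1% BSA in PBS, and give LM11 at least an hour on the bench plus overnight at 4 °C. Include unmasked controls with xylanase or wheat arabinoxylan competition, which should both be blank.

The following morning, wash, add your secondary and compare corresponding tissues without changing confocal settings. Please do not read brighter walls as containing more xylan.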